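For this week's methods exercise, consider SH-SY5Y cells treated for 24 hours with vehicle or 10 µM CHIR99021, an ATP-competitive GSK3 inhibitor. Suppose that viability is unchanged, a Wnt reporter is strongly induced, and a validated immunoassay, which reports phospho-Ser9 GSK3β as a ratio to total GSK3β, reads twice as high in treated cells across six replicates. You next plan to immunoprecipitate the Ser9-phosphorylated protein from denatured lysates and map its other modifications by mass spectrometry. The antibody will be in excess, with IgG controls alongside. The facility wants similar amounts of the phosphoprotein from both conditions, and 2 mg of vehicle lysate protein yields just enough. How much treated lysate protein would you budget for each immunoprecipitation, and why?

The tempting figure is 1 mg, since twice the phosphorylation should mean half the lysate. But the antibody collects phosphorylated molecules, and their number per milligram is the phosphorylated fraction multiplied by the amount of GSK3β per milligram. I have only been told that the fraction doubled. Halving the input works if total GSK3β held steady.

I should see whether anything here guarantees that. Unchanged viability tells me the cells survived, without telling me the abundance of one kinase. The reporter shows that GSK3 was inhibited, but CHIR99021 does that by occupying the ATP site, with no need for Ser9 phosphorylation. Six replicates make the ratio dependable while leaving its denominator unknown.

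Over 24 hours, the cells have time to change how much of the kinase they make and destroy. Feedback could raise Ser9 phosphorylation in a constant pool, which would make 1 mg correct. Alternatively, the drug-bound protein could turn over differently, or its synthesis could fall. If total GSK3β halved while the phosphorylated amount stayed the same, I would see exactly this result and need the full 2 mg. I don't know that this happens in these cells, but sustained inhibition makes it a real risk.

Could the later steps change the arithmetic? Denaturation should release the protein from its complexes and the inhibitor, so neither should bias capture much. Excess antibody means recovery should track input, and the IgG controls cover nonspecific material. None of those steps can make up for phosphoprotein that was never in the tube.

The costs are also unequal. Since the vehicle yield is only just enough, any shortfall could make modifications go undetected in the treated sample and look like a drug effect. A surplus can simply be diluted.

I would budget 2 mg of treated lysate per immunoprecipitation, and set the final loading from the phospho-Ser9 signal per milligram of lysate, which the assay's raw readings may already provide. I am sure the ratio alone cannot justify 1 mg, and moderately confident that 2 mg will be enough.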